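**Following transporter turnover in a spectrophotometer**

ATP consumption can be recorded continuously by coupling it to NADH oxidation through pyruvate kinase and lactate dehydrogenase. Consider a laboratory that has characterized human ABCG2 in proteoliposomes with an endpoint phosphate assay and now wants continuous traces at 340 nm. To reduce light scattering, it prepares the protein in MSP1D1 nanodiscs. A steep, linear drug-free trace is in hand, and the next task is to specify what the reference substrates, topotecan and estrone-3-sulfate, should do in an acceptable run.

The acceptance criteria must come from the same compounds in the same membrane system. Both substrates stimulate ABCG2 in liposomes, but in nanodiscs one should expect a shallower slope with topotecan and a steeper slope with estrone-3-sulfate. Requiring stimulation by both would reject a working assay.

The reason follows from the approximation v = (1 − f) × v_empty + f × v_loaded, where f is the fraction of transporters cycling with drug bound. Nanodiscs accelerate the empty cycle enough to overtake the topotecan-loaded cycle, so adding this transported drug lowers the average. The cycle with the smaller estrone-3-sulfate is faster still, which means that the high basal rate is not the enzyme's maximum. Topotecan probably delays closure of the nucleotide-binding domains, a movement that also compresses the drug cavity.

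Establish the criteria as follows.

1. On one preparation, record solvent alone, each substrate at 50 µM, and an inhibitor such as Ko143. Start at 37 °C with 2 mM ATP and 10 mM MgCl₂.
2. Subtract transporter-free blanks and convert the slopes to rates, counting one NADH per ATP. Add ADP to separate blanks to check that the drugs leave the coupling enzymes unaffected.
3. Titrate each substrate to find the size of its effect, and confirm the direction in an independent reconstitution.
4. Repeat in proteoliposomes, tabulating absolute rates beside fold changes. A lowered nanodisc rate may still exceed a stimulated liposome rate.
5. Before classifying any unfamiliar compound, measure its movement into vesicles directly. Competition does not prove transport, and hydrolysis is a poor guide to flux because many ATP molecules may be spent per molecule moved.

The evidence for this reversal is narrow, which makes the independent reconstitution important. Lipid and sterol differences may contribute alongside the scaffold, slower closure is an inference from structures, and molecular size is not a validated predictor.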